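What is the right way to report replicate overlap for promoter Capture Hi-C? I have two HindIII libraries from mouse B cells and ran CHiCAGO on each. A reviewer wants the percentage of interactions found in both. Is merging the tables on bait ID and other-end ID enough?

That merge undercounts, because thinly sampled loops often reappear a few fragments away. Expect exact overlap near a fifth for CHiCAGO, versus under 10% for ChiCMaxima and around 50% for GOTHiC. Higher doesn't necessarily mean more accurate.

For every interaction, find the closest call sharing its bait in the other library. Pick a cutoff from those distances, usually 20 kb, and give the reviewer both percentages, with denominators. The relaxed figure supports regions rather than individual enhancers. Findings differ between groups, so measure your own gain instead of assuming these rates.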